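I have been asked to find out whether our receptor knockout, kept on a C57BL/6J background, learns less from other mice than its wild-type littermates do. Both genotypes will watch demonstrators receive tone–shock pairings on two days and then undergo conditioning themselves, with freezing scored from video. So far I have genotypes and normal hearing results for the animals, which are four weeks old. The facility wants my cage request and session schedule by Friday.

To detect a deficit, I need wild types that clearly benefit from watching. My first thought is to house them singly so that they take more interest in the demonstrators. But in C57BL/6J observers, isolation starting just a day before observation weakens later fear acquisition. I could shrink the very benefit I need. I will request group cages throughout, including the night between sessions.

My schedule follows from that.

1. I will keep compatible same-sex groups of about four together for two to four weeks, apart from demonstrators, and move each intact group to a clean cage 24 hours before starting.
2. I will prime each observer with five minutes in the chamber and one unsignaled shock of 0.5 mA for two seconds.
3. Each will watch two demonstrators receive ten 30-second tones ending in shock, one every 120 seconds. Waiting cagemates must stay outside the room, since they can learn from distress calls.
4. Observers will sleep with their usual cagemates and watch again the next day.
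5. Afterward, each will spend only about 15 minutes alone in a clean cage before five tone-only trials and five pairings.

Percent freezing is 100 times seconds immobile divided by seconds scored. I will score 30 seconds for tones alone and the 28 preshock seconds for pairings. Trials 1–6 reflect socially acquired fear, because trial 6 is scored before its shock, and trials 7–10 reflect direct acquisition.

Each genotype needs identically housed and primed controls whose demonstrators get only tones, plus an unpaired group to reveal nonassociative freezing. My question is whether the gain over controls differs by genotype.

The housing evidence is thin and comes from young mice in mixed cages, so my groups are an extrapolation. I will pilot the wild types to confirm a gain and choose a shock level that keeps freezing below ceiling.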